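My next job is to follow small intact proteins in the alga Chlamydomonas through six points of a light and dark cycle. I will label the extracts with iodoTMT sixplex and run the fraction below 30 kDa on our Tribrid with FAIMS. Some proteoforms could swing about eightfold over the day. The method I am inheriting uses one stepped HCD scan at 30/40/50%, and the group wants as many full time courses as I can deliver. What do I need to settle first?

A full time course needs a cysteine to carry the tag and all six reporters in the spectrum, so that is what I will count.

The inherited method is my main concern. With small E. coli proteoforms and a similar spread, it gives complete reporters for only about a quarter of cysteine-containing identifications, even while the remaining ratios look sound. The likeliest reason is that sequencing energies leave most reporters attached, though faint reporters might also be harder to see in a shared scan.

Taking 25% CID for identity and then 80% HCD for reporters about doubles the quantified count in those bacterial samples, at a price of some 30% of identifications. I expect a benefit in algae too, but need to confirm it, and trying takes no extra bench work.

I will inject one pool at realistic ratios under both schemes, comparing complete time courses and their share of cysteine-containing identifications. If both disappoint, I will look at weak channels, loading and labeling. Unless the stepped scan matches the count, I am using two scans.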